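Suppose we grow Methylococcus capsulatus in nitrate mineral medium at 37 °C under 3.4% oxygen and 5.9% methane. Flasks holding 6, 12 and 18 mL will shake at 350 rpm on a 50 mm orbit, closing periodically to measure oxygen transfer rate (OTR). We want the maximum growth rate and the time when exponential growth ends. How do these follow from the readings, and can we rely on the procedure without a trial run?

Unrestricted biomass follows X = X₀exp(μt). With constant specific oxygen uptake q, and transfer matching consumption, OTR = qX. Therefore:

ln(OTR) = ln(qX₀) + μt.

Supply follows OTR = kLa(C* − C), where kLa is the transfer coefficient, C is dissolved oxygen and C* is its saturation value. Setting C to zero gives the ceiling, kLa·C*.

Nothing here requires the straight line to last until the ceiling. In this culture, the rise slows roughly six to nine hours before levelling off, for reasons not established. Including those hours lowers the fitted μ and dates the end of exponential growth too late.

You can rely on the algebra without a trial, and expect the rounding, which is known under these conditions. The fitting window and the plateau's identity must come from the run itself. Accept oxygen transfer limitation if larger fills plateau lower, about 1–2 mmol/L/h beneath ceilings from a shake-flask correlation, while methane transfer has capacity to spare.

Go ahead, fit only the first straight rise of ln(OTR), and take its end as the end of exponential growth.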